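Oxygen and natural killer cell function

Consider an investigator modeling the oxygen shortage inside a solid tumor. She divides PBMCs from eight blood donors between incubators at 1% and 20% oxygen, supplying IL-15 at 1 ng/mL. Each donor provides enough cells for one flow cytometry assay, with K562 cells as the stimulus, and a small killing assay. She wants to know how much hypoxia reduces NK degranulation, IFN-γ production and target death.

The customary choice is a week of culture, on the assumption that longer exposure deepens suppression. Its flaw is that the control changes too. Normoxic NK cells divide and lose cytokine output, whereas hypoxic cells scarcely divide. By day 7, CD107a responses are about equal and IFN-γ favors hypoxia. Division plausibly accounts for the reversal, though less well for the degranulation result.

The flow assay therefore belongs on day 3, when both responses are suppressed. It requires whole PBMCs, as enriched NK cells show little difference against K562 on either day. Challenge for five hours at the assigned oxygen level, then calculate from each donor's percentages of positive NK cells:

Ratio = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

Present the numerator and denominator as well, since a falling control can mimic recovery. Day 7 suits the killing assay, because target killing remains impaired after degranulation has equalized.

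This timing rests on limited evidence from pressurized hypoxic cultures. Confirm it locally by piloting both days with a division-tracking dye.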